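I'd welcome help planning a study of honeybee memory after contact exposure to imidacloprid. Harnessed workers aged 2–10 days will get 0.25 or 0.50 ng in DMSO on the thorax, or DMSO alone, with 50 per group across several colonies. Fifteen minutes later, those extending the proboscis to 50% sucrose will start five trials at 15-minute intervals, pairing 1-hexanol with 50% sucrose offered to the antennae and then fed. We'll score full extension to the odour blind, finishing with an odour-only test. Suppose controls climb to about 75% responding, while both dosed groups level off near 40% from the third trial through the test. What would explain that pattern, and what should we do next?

I picture a dosed bee absorbing imidacloprid through her cuticle during the wait and the hour of training. It reaches nicotinic receptors in her olfactory and learning circuits, so she both learns and is tested under its influence. Her control shares the harness, DMSO and accumulating sugar meals yet reaches 75%, so those alone can't explain the gap, provided ages are balanced.

Could she simply value the reward less, or become sluggish after passing the screen? Responding to 50% sucrose excludes gross incapacity at fifteen minutes, and continued feeding during trials would exclude it later. A subtler fall in sucrose sensitivity could pass that screen, though, and would be one route to weaker learning.

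I also wonder whether she is forgetting, but the gap appears during training and doesn't widen at the test, so nothing points to a separate retention defect.

I would read this as imidacloprid impairing acquisition of the odour response, with no resolved difference between doses. Next I'd record sucrose responses on every trial, run a sucrose concentration series at matching times, and add lower doses. To isolate memory, I'd dose after training and test at 24 hours with hexanol and a novel odour.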